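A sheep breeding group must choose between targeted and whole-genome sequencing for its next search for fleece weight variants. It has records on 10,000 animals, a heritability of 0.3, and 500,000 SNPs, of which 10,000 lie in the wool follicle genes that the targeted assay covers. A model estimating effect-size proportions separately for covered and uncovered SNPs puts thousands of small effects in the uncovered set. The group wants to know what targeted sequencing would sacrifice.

Phenotypes arise as y = Xβ + e, with standardised genotypes X and residual variance Ve. Replace a covered causal SNP, with effect β, by an uncovered neighbour having correlation r with it. Across n animals, the expected log-likelihood falls by approximately

nβ²(1 − r²) / (2Ve).

For BayesRC's smallest component, β² averages 0.0001 of genetic variance. Taking r² = 0.8 gives 10,000 × 0.00003 × 0.2 / 1.4, or about 0.04. The data scarcely distinguish the two SNPs, and uncovered substitutes are plentiful. Hence

outside count = effects reflecting outside causes + leaked effects.

Treating the count as the sacrifice assumes that the last term is zero, yet it can be hundreds or thousands. No general correction is known, so it must be measured where the first term is controlled.

Set that term to zero by simulating fleece weights on these genotypes, at heritability 0.3, with only covered causal SNPs. Then relocate growing fractions outside, refitting replicates with identical classes. Every fraction reproducing the observed class-by-component counts is a plausible sacrifice. If zero is among them, the counts cannot establish that targeting loses anything, nor guarantee that it loses nothing.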